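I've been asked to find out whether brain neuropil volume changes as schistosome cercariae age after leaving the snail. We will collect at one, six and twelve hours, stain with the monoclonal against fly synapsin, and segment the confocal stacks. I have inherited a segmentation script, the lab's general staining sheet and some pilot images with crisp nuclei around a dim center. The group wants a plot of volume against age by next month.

My volumes will depend on where the synapsin signal ends, so I must check that sheet for Proteinase K. It weakens this stain, probably by destroying the epitope, and I could mistake lost labeling for a smaller brain. Neither longer digestion nor a lower threshold would restore the boundary. I'll fix every age group for 2 hours in 4% formaldehyde, rinse, and give it 20 minutes in 1% SDS in PBS, with no enzyme. The loss from digestion is unquantified, so I can't correct for it afterward. I'll confirm that the neuropil and cords are distinct before segmenting anything.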